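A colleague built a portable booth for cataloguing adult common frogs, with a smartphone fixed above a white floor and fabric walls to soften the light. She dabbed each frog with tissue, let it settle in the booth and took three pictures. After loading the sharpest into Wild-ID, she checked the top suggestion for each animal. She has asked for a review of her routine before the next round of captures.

The frogs are crouching in air, with their legs folded. Much of the leg pattern is therefore hidden, and even soft light leaves small shadows beside muscles and skin bumps. Wild-ID matches local image features, so it can mistake those shadows for markings just as other programs do.

She should keep the phone mount and put a plain dish of shallow, clean, amphibian-safe water beneath it. A helper should hold each rinsed frog by the ankles, submerge it briefly with its back uppermost, and guide the legs gently rearwards, short of full extension and without twisting. She can then photograph the whole animal through still water, with no flash and no fingers over the markings. Both changes matter, because immersion reduces gloss and shadow while holding makes the pose repeatable.

For the existing pictures, she should inspect at least ten suggestions, although hidden markings may still cost her matches. The benefit is unconfirmed for this species and equipment, so she should check where verified recaptures rank in a catalogue of realistic size.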